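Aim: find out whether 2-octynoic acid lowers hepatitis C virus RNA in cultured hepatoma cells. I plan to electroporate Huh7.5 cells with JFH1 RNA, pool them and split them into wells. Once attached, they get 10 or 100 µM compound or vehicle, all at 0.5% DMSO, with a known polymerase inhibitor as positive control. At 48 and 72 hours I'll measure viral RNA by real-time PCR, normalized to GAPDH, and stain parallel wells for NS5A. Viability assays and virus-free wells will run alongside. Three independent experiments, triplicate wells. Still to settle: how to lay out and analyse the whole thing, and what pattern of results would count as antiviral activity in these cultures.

Electroporated JFH1 RNA is translated, replicates and yields infectious virus, so the readouts mainly reflect replication, plus some spread. The pulse stresses cells and bypasses entry, but every well comes from one pool and is dosed after attachment, so delivery cannot create a difference between treatments. Entry is a separate question from whether viral RNA falls in these cultures.

I'll wash away residual input RNA before dosing, randomize treatments across inner wells and include all controls on each plate. For each time point, I'll average triplicate ΔCt values within each experiment, giving n = 3, then compare doses with vehicle by ANOVA with experiment as a block and Dunnett's test. I'll report fold changes as 2^−ΔΔCt with confidence intervals, and score the percentage of NS5A-positive cells blind, setting the threshold from virus-free wells.

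Antiviral activity means a reproducible fall in viral RNA, greater at 100 µM or confined to that dose, with reduced NS5A staining, preserved viability and steady GAPDH Ct values. The polymerase inhibitor should clearly suppress both viral readouts.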